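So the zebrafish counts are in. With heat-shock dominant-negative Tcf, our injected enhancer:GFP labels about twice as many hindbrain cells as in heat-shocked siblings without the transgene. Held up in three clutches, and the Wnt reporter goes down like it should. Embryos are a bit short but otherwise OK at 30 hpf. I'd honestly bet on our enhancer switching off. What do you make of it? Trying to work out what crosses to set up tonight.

I'd bet on an indirect effect, because dominant-negative Tcf should repress a direct target. Blocking Wnt may remove a repressor or expand the cell type that uses your enhancer. First, though, check whether your dnTcf is GFP-tagged, as a widely used line is, since you could be counting its fluorescence.

Tonight, outcross dnTcf heterozygotes to wild type, and hs:dkk1 too if available, for an independent Wnt block. Co-inject a ubiquitous red marker to normalize for mosaicism, and heat-shock uninjected carriers to reveal any tag signal.

Fix at about 2 and 6 hours after shock and at 30 hpf, then probe for the endogenous gene and a cell-type marker, plus gfp if untagged. An early rise favors derepression, while a late one tracking the marker favors more cells. Mutating the Tcf sites would then test direct input.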